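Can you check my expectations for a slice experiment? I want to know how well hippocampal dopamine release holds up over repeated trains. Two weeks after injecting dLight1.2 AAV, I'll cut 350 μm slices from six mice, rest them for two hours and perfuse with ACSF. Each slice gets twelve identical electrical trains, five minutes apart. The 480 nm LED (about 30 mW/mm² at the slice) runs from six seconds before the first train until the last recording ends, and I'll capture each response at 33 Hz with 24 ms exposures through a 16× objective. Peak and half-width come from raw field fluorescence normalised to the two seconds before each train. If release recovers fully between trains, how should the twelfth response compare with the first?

Let's follow a dLight molecule. It meets dopamine briefly every five minutes, but sits under blue light for 55 minutes straight. At 30 mW/mm², we get roughly hundreds of excitations per second, or around a million overall. GFP-type fluorophores typically survive roughly a hundred thousand, so we should expect substantial bleaching, with little replacement.

Does normalising rescue us? It would if all the light came from the sensor. But our raw baseline also contains tissue autofluorescence, stray light and camera offset, which together generally fade less. Suppose we start with 70 units of sensor and 30 of background, and lose three quarters of the sensor. Its share of the baseline drops from 70% to 37%, nearly halving ΔF/F for identical release. Those numbers are illustrative, but only a very small or equally fading background would spare us.

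So we expect the twelfth peak to be smaller and noisier even with full recovery, mimicking rundown. Half-width should change much less, because bleaching mainly rescales the trace. We should illuminate only for several seconds around each train, lower the power and subtract background. Slices given only the first and last trains, with matched illumination, will show how much decline is unrelated to repeated release.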